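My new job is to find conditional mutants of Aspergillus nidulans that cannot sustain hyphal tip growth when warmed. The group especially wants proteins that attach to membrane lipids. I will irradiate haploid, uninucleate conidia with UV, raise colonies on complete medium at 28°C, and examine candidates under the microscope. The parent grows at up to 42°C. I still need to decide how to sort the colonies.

Most people would ask whether healthy nuclei will cover up recessive mutations in a filamentous fungus, but each of my colonies starts from one haploid nucleus.

I am less comfortable with the temptation to choose the harshest condition that the parent survives. That presumes that whatever fails under moderate stress must also fail under severe stress. An organism adapts as it is pushed, though, and its adaptation could happen to supply just what a mutant lacks. For me, heat might alter the tip membrane enough to support a poorly attached protein. A screen at 42°C alone would then miss the very class we want, and I might report that such proteins rarely matter.

I know of one example. Budding yeast without BOI2 can carry full-length boi1 alleles that fail at 35°C and yet grow at 37°C, perhaps because heat raises PI(4,5)P2 and helps a weak PH domain. Those alleles come from centromeric plasmids, with integration yielding none, so a chromosomal screen like mine may have other blind spots. Neither the recovery nor those temperatures can be assumed for my fungus.

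So I will replicate each master to 28°C, 36°C, 38°C, 40°C and 42°C, checking the real shelf temperatures, because a two-degree difference is enough to hide the yeast mutants. Any colony that grows at 28°C and fails on even one warmer plate stays in the collection. I will retest diluted conidia beside the parent across the series, which should reveal any recovery, and examine each mutant's tips at the temperature where it grows worst.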